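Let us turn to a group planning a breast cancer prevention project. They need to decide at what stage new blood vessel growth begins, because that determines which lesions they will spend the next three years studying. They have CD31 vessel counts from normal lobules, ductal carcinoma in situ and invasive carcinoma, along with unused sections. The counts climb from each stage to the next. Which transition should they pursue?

Your first instinct is probably to pick the steepest rise. But that rise could partly reflect vessels becoming easier to see. In healthy lobules, most capillaries can carry CD36 with no detectable CD31 or von Willebrand factor. Carcinoma vessels largely carry CD31 without CD36, and in situ lesions have a mixture. CD31 counts could thus climb even if vessel density never changed.

So rebuild the curve before choosing. Stain the spare sections for CD36 and CD31 together, and sample intralobular, interlobular and tumor stroma separately. Exclude fat cells and plasma cells, and assign pericytes to their vessels. Establish that CD36-only structures are capillaries by finding red cells in single file, laminin sheaths and connections to CD31-positive vessels. Now add the CD36-only, CD31-only and double-positive vessels, and divide by area.

If that total rises, the transition is a candidate for vessel growth. If only the proportions move, you have evidence of changing phenotype. Not every laboratory finds this pattern, so measure the CD36-only share at each stage before staking three years on it.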